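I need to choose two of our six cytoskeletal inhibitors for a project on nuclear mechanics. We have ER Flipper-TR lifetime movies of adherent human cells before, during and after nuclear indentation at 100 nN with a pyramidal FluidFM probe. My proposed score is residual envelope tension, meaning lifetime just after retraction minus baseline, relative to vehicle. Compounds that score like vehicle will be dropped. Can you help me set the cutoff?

Please don't drop anything on that score yet. It assumes that retraction only releases the load, but removing a pyramid appears to stress membranes a second time, lifting envelope and ER lifetimes further. Pyramids can also mask actin effects, so an active compound could look like vehicle.

First, split each cell's existing data into loading (indented minus baseline) and withdrawal (first frame out minus last frame in), keeping envelope, ER and contact site apart. A withdrawal increase beyond untouched-cell drift and time-matched creep under a held probe cannot be called residual tension.

Reanalysis may not recover a masked effect, so base the shortlist on new measurements with a sharpened cylinder of similar stiffness, with a 1 µm aperture and 50° bevel. It concentrates the load locally and avoids the second rise. Choose the force from a series, expecting puncture near 10–50 nN, and standardize the hold and retraction.

Support for this is thin and may not extend to every inhibitor. Start with vehicle and one actin disruptor, and use their variability to set your cutoff.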